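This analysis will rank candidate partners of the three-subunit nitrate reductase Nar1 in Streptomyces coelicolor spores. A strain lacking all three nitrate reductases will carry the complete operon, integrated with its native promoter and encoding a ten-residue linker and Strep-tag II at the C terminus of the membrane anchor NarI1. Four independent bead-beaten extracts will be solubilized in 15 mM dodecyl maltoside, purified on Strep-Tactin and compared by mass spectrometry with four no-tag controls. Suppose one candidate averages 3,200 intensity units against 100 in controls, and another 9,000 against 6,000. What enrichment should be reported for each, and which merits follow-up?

Your no-tag controls measure what reaches the eluate without bait, so the useful comparison is the ratio. The first candidate gives 3,200/100, or 32, and the second gives 9,000/6,000, or 1.5. Although the second is brighter, two-thirds of its signal appears without any tag.

The tag could conceivably disturb NarI1 and leave you fishing with defective Nar1. To overturn this ranking, it would have to create a strong artificial interaction or abolish a real one. That seems unlikely for an eight-residue tag on a ten-residue linker, with the whole operon expressed from its own promoter. Recovery of NarG1 and NarH1 in the same data will show assembly, and any nitrate reduction by these spores must come from the tagged enzyme.

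The control value of 100 may also be near the detection limit, making the ratio imprecise. However, even a background three times higher would leave roughly tenfold enrichment, so the order would hold.

Report 32-fold enrichment (log2 of 5.0) for the first candidate and 1.5-fold (log2 of 0.58) for the second. Follow up the first, ideally by reciprocal pull-down, describing it as co-purifying with Nar1 until direct contact is shown. The second is most likely a background binder.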